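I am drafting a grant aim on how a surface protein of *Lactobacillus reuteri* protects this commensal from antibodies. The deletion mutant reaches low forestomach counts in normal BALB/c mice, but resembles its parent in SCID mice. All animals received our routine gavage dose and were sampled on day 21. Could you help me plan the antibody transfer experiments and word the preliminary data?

Counts on day 21 reflect how many bacteria took hold, how fast they grew and how much room was available. In a permissive host given a generous dose, the parent may level off while a poorly attaching mutant catches up. Matching SCID counts can therefore arise even when the protein has little to do with antibodies. That ceiling mechanism is unproven, and support for the dose effect is narrow, but you can check it before staking an aim on your result.

The essential experiment is a dose series in SCID mice. Give each strain at the routine dose and at one tenth of it, going lower if needed. Look for separation at a dose where the parent still establishes consistently and is easily measured. Repeat that condition in new animals, roughly ten per group, with a complemented strain.

Next, to estimate the immune contribution, run BALB/c and SCID mice at identical doses. Within each host, subtract the mutant's mean log10 count from the parent's, then test the strain-by-host interaction dose by dose. Gaps from different doses cannot supply this estimate, and a mutant below detection gives only a minimum gap.

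Also sample BALB/c forestomachs around day three, since a deficit that early precedes a new antibody response. Measure specific antibodies later. If only mice given the parent seroconvert, the mutant may never have established itself.

Let these results choose the aim. If the SCID defect reappears, build it around attachment or innate defenses, keeping antibodies as a possible additional factor. If the strains remain equivalent near the parent's colonization threshold, and the BALB/c defect develops with adaptive responses, propose the transfers.

For now, write, "No difference was detected in SCID mice at the single dose tested." In the final application, list every dose, whatever it showed.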